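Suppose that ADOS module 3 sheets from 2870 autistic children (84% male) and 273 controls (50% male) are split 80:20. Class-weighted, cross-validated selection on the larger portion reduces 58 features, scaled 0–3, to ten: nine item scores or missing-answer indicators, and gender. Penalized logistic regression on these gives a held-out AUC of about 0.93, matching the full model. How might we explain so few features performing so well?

The starting point is what the 58 features contain. ADOS items were chosen to reveal autism, and many measure overlapping aspects of social communication and repetitive behaviour. Once a few strong items represent each domain, the others add little independent information. Some features are also just missing-answer indicators, so there are far fewer than 58 distinct signals.

Gender could offer a shortcut, since 84% of cases but only 50% of controls are male. Used alone, however, it gives an AUC of 0.5 + (0.84 − 0.50)/2, or 0.67. About 42% of case-control pairs match a male case with a female control. Even if all those pairs were ranked correctly, the remaining pairs, in which gender is uninformative or misleading, would need about 88% correct ranking to reach 0.93 overall. Gender probably contributes a few hundredths of AUC, as a rough estimate, and cannot explain the performance.

Another consideration is that ADOS observations often inform the diagnosis being predicted. That could raise the AUC relative to a wholly independent diagnosis, but it would benefit both the full and reduced models, so it does not explain away their agreement. Selection was confined to the larger portion, leaving the held-out result a fair estimate for this population.

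The likeliest explanation is therefore redundancy among strongly discriminating behavioural items. Nine well-chosen features capture nearly all the usable behavioural signal, penalization keeps their weights stable, and gender adds a modest increment reflecting this sample's composition. Refitting without gender should leave an AUC of roughly 0.9. Other subsets would probably do about as well, and because these items were scored during a full assessment, the result supports a shorter scoring rule without yet establishing a shorter examination.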